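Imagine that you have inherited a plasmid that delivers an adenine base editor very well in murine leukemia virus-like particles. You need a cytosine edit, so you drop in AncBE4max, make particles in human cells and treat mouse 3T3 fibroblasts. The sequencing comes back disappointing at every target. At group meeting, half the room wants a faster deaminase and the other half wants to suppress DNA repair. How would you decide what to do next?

Begin by asking how much editor got into the particles. A ribosome making this cargo has to translate Gag first, and if Gag retains its viral codons, the whole fusion can be in short supply. Good expression of the editor alone will not reveal that. Nor will the earlier success, because a very fast adenine editor may manage with few molecules.

So rewrite the fusion's Gag in human codons without changing the protein. Why human, when we are editing mouse cells? Because the human cells manufacture it. Leave the rest of the fusion and the helper alone.

Now make both kinds of particle together. Measure editor and p30 capsid by ELISA and take their ratio. Run dose curves, then compare equal doses site by site. Think in terms of twice the cargo, with severalfold editing gains only at the best sites.

If cargo and editing climb together, you have found a supply limit. If only cargo climbs, your colleagues' ideas deserve attention. For other editors this remedy is untested, so measure before assuming.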